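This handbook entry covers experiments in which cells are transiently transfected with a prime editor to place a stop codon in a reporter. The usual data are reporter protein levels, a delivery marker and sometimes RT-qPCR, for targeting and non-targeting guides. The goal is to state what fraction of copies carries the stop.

1. Alongside the non-targeting and editing groups, transfect each pegRNA with Cas9 H840A lacking reverse transcriptase, including any second nicking guide. Targeting alone can lower protein, so comparison with a non-targeting guide tends to exaggerate editing.
2. Keep this control even when RT-qPCR is flat, because the background can appear without transcript loss.
3. Harvest DNA and protein together so that they are comparable. Allow about 48 hours for plasmids or 72 for genomic targets.
4. Obtain efficiency by deep amplicon sequencing, which counts edits directly. Divide exact intended edits by all aligned reads, and record indels separately.
5. Separate the losses using normalized non-targeting (N), nickase (K) and editor (P) signals. The total is 1 − P/N, background is 1 − K/N, and the editing-associated loss is about 1 − P/K.
6. Prefer sequencing when the estimates disagree, because the last formula is unvalidated. It presumes multiplying effects, equal backgrounds and silent edited copies.
7. Remeasure background for each reporter and cell type, since no universal correction is established.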